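An exercise physiologist naturally assumes that fluid drunk and not passed as urine has been retained. With concentrated milk drinks, however, unabsorbed carbohydrate can carry water out in the stool. The usual subtraction books this loss as a gain and flatters the drink.

A microscopist may equally assume that all of a voltage sensor's light comes from the cell surface. Internal compartments can shine at one of the two wavelengths used, probably owing to acidity, and distort the calculated voltage. Each method sweeps an unwanted component into the quantity of interest.

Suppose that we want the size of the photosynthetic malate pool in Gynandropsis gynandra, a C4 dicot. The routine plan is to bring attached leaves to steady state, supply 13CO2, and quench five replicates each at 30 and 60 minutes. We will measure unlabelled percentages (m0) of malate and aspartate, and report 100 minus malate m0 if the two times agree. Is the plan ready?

Agreement shows that a total is stable, but a stable total can still have several ingredients and overstate each. Here, photosynthetic malate matches the retained water or surface light. The intruder would be other malate that labels over minutes, as probably happens in grasses, and it would make the pool look too large. Laboratories' findings vary, so this needs testing in Gynandropsis.

Stool can be weighed and pixels excluded, but malate pools mix on extraction. Separate them by labelling speed, amending the plan as follows.

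1. Add replicates at 0, 5, 10 and 20 s, and some out to two minutes.
2. Confirm that aspartate m0 falls in one phase towards zero, making it a usable reference for photosynthetic labelling.
3. Regress malate m0 on aspartate m0 using individual 0–20 s samples, and check for curvature.
4. Report 100 minus the intercept as the active percentage, with its confidence interval.
5. Compare this with the plateau value, reporting the latter as an upper bound.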